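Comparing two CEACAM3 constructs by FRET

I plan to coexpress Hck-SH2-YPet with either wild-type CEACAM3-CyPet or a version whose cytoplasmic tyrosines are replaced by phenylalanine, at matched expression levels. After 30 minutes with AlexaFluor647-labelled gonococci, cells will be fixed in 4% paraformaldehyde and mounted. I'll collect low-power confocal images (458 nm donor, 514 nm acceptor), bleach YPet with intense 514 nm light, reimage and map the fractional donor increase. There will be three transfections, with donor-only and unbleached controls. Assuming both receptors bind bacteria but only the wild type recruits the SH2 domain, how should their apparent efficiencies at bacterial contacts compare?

The wild type should give the higher apparent efficiency at bacterial contacts, with the phenylalanine mutant close to background. Bacteria will cluster both receptors, but only the wild-type tail can be phosphorylated and hold Hck-SH2-YPet within a few nanometres of CyPet. Bleaching YPet then relieves the quenching, so the donor brightens at those sites. With the mutant, the SH2 domain stays dispersed in the cytoplasm and few acceptors lie close enough to take energy from the donor.

You might wonder whether bleaching could turn some YPet into a cyan emitter and mimic this increase. Any such product should be faint under 458 nm excitation beside the clustered CyPet, unless the acceptor is in great excess. Matched expression gives both constructs a similar contribution from cytoplasmic YPet, and any extra at wild-type contacts would itself require recruitment. It could nudge the absolute values, but would not change the ranking.

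Calculate (donor after − donor before)/donor after within the AlexaFluor647-marked contacts, correct it using your controls, and compare the constructs with each transfection as one replicate.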